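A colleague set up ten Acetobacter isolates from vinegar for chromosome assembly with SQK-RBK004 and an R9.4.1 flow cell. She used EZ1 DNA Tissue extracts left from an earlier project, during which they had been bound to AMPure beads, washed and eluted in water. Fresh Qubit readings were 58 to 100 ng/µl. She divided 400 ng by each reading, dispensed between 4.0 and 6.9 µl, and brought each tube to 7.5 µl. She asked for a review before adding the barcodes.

The volumes are correct, and she can add the barcodes.

The first thing to establish in such a review is what the DNA is dissolved in, because that liquid enters the transposase reaction. When DNA is still in EZ1 elution buffer, more than 2 µl reportedly inhibits the preparation. Sodium azide is suspected, although neither the cause nor the size of the effect is confirmed. Such samples are best held to 2 µl, even at the cost of a lower input.

Her samples began on the EZ1, but the bead step replaced that buffer with water. The whole 7.5 µl is therefore available for extract. Her concentrations were measured after the exchange, and even the weakest sample delivers 400 ng in 6.9 µl. Cutting back to 2 µl would give up half or more of the input for no benefit, and another cleanup would only cost time and DNA.

She should follow the standard protocol, aim for at least 50× coverage of each isolate, and check read lengths by barcode before assembling.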